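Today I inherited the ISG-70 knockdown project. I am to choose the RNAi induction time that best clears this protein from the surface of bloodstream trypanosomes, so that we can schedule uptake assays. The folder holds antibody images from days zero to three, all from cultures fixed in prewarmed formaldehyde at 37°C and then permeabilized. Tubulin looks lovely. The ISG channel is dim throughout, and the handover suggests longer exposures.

I can't measure depletion without a day-zero signal. Warm fixation probably welded the VSG coat shut above ISG-70, which detergent wouldn't undo and tubulin wouldn't reveal. I need fresh samples that are cold before any fixative touches them. I'll add five volumes of ice-cold PBS with glucose and sucrose, spin and wash at 4°C, then fix in 3% paraformaldehyde at 0°C for ten minutes. The mechanism is only inferred, so I'll first fix uninduced cells at both temperatures. Once those stain convincingly, I can repeat the time course and pick a day.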